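When breast cancer cells barely grow faster with added estradiol, it is easy to decide that the medium already held enough estrogen. The likelier explanation, if they have sat in it for days, is a build-up of their own secreted factors. Replacing all the medium daily brings out the response.

A fading signal from a nickel-based glucose electrode can likewise be mistaken for less glucose. The sugar's oxidation product may simply be occupying the nickel, and a mild negative hold between scans counters the loss. Either way, material generated during the measurement seems to be controlling the answer.

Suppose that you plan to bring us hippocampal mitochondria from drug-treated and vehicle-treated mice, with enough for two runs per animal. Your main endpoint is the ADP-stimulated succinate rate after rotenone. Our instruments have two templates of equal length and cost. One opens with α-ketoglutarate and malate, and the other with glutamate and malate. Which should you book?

In both templates, the opening chemistry stays in the chamber to the end, and any inhibitor that it leaves will weigh on the final reading. The probable culprit here is oxaloacetate, with complex II as the occupied surface. Rates would be understated, and an active drug could appear as ineffective as estradiol in old medium. We cannot wash the mitochondria mid-run, so clearance has to come from their own aspartate aminotransferase. Glutamate directs that enzyme to use up oxaloacetate, while α-ketoglutarate does the opposite.

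Book the glutamate template. Rotenone does not make the two equivalent: with α-ketoglutarate, expect to lose some two-fifths or more of the succinate rate, and possibly your treatment effect. Load 10 mM glutamate and 2 mM malate, then 2 mM ADP and 10 mM pyruvate. Finish with about 1.5 µM rotenone and 10 mM succinate. Use your second run to confirm the result, again with glutamate, but adding succinate before rotenone.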